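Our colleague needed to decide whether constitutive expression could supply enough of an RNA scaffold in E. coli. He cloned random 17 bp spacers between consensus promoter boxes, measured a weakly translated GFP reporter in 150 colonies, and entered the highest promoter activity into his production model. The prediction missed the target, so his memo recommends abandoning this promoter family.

A promoter gets measured only if its host forms a colony. Near-optimal designs can lose most variants at that stage, even with little translation, leaving a lowered ceiling and an excess of transcription-damping motifs. The memo therefore rests on a lower bound.

Before deciding, he should reclone alongside suboptimal-spacer and promoterless libraries, with replicates, equal DNA and the same cells. He should divide his yield by theirs and compare motifs in several dozen clones apiece. Reproducibly fewer colonies or skewed sequences would suggest that his limit reflects tolerance of this reporter construct.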